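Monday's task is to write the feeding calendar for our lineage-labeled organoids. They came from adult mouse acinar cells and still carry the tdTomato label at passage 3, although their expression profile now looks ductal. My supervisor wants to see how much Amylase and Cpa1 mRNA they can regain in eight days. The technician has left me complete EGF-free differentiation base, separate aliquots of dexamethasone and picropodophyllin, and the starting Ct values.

Most people would run dexamethasone from start to finish and bring in picropodophyllin near the end to push maturation. Yet the second half is exactly when each becomes a brake. Late steroid reduces both of my target transcripts, and late picropodophyllin reduces Amylase, if not more. Their useful work is in getting the change under way.

My calendar will therefore show 10 µM dexamethasone plus 0.2 µM picropodophyllin on Monday and Wednesday, which are days 0 and 2. On Friday, day 4, I'll remove every bit of medium I can and refill with plain base. Sunday gets another complete change of plain base, and I'll lyse on Tuesday, day 8.

I'll keep sister wells on base alone and on uninterrupted treatment, sampling at the start, on Friday and at harvest. Both treated sets should lose Krt19 and Mki67, so that loss won't count as maturation. What I need to see is Amylase and Cpa1 pulling ahead after Friday's withdrawal. How much this helps from mouse to mouse is uncertain, so I'll repeat it with independent isolations.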